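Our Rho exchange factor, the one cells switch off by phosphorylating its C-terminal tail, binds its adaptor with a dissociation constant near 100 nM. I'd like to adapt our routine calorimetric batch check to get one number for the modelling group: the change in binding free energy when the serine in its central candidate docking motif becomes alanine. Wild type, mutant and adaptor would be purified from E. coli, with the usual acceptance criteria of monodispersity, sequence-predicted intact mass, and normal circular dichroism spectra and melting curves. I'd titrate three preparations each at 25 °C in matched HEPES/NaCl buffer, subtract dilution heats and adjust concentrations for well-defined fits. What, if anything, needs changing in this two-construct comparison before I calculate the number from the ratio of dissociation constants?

The ratio gives ΔΔG = RT ln(Kd,mutant/Kd,wild type), or about 1.36 kcal/mol per tenfold weakening at 25 °C. For this to be useful, both affinities must be measurable, the substitution must leave the fold intact, and the purified wild type must be the form that the adaptor recognises.

The first two requirements are well covered. A 100 nM interaction with 10 µM protein in the cell gives a c value of 100, and concentrations can be raised for a weaker mutant. Matched buffers and dilution controls handle background heat, while buffer ionisation affects the observed enthalpy without biasing the affinity. Monodispersity, spectra and melting curves exclude aggregation and gross misfolding.

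The third requirement is less secure. Protein from E. coli with its sequence-predicted mass carries no phosphate. The inhibitory tail will therefore be unmodified in both constructs, which is a consistent comparison provided binding does not require that modification. However, regulation at the tail says nothing about the central serine. Some docking motifs use serine as it is, whereas others bind only when it is phosphorylated. In the latter case, both constructs would lack the essential group, and could pass every quality check yet bind equally weakly. A ΔΔG near zero would then wrongly suggest that the site is unimportant.

The deciding fact is thus whether the 100 nM affinity belongs to unmodified protein. The existence of a routine calorimetric check is encouraging, but the material behind that value is not specified. If bacterial wild type reproduces it, phosphate is unnecessary for that interaction, and serine against alanine is the appropriate comparison. If binding is much weaker or absent, raising concentrations until a curve fits would characterise a different interaction.

The plan is therefore to keep the two-construct design with one added acceptance criterion: unmodified wild type must bind near 100 nM. Existing batch records on mass-verified bacterial protein, or the first planned titration, will settle this at no extra cost. If it passes, calculate ΔΔG as proposed and report it for the unphosphorylated proteins. If it fails, withhold the number until the phosphorylation state needed for binding has been established.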